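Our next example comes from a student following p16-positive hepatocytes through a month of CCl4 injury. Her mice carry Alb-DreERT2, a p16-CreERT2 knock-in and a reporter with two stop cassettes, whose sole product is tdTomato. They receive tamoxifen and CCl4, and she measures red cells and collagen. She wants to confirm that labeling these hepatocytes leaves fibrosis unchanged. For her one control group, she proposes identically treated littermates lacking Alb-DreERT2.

She should keep the control she has proposed. It matches the p16 knock-in, which could itself influence scarring, while leaving the hepatocytes unlabeled. You would favor the broad-driver control if the allele encoded diphtheria toxin receptor and the mice received weeks of toxin. Then a whole lineage would sit behind one possibly leaky stop, and unintended killing could add fibrosis. But her allele makes only a fluorescent protein, and she gives no diphtheria toxin. A trace of read-through would kill nothing, so she can compare collagen between her two groups as planned.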